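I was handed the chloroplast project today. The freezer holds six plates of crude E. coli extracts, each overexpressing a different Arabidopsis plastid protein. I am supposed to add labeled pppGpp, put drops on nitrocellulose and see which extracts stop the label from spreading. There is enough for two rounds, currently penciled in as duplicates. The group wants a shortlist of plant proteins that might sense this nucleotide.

What else in these wells will hold the probe? Every extract contains bacterial GTPases, and some clones encode plastid ones. A few bright wells could stretch a plate's distribution until a modest, selective sensor looks ordinary. If I save specificity tests for the shortlist, I will never look at that sensor again.

So I will replace the duplicates with one plain round and one containing 100 µM cold GTP, both covering all six plates. GTP should fill the shared sites and leave selective ones mostly free. I still need the plain round, because a plastid GTPase could be a true target.

For each plate in each round, I will leave out added controls, subtract the mean fraction bound from each well and divide by the standard deviation. Exceeding 2.5 once earns a place on the shortlist, followed by a look at raw values and a purified-protein titration.

The benefit has little validation, so I should try empty vector, a GTPase and a known selective binder first. If GTP fails to suppress the first two while leaving the third distinct, I will vary the dose.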